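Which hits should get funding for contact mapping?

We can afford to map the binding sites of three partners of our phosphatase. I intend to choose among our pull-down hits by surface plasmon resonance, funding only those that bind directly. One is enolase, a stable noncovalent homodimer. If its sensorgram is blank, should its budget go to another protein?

Best answer: Hold that money for now. Immobilized commercial glutathione S-transferase binds truncated prostacyclin synthase only once a short pH pulse has halved its signal. Whether enolase does likewise is unsettled, but if so, you would drop a mappable partner.

Pulse immobilized enolase and an unrelated dimer, check that both signals halve, and retest the phosphatase in running buffer. Inject an unrelated protein too. If concentration-dependent binding appears only between enolase and phosphatase, test a folded enolase monomer prepared without pulsing. Fund the mapping on that monomer if it binds specifically.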